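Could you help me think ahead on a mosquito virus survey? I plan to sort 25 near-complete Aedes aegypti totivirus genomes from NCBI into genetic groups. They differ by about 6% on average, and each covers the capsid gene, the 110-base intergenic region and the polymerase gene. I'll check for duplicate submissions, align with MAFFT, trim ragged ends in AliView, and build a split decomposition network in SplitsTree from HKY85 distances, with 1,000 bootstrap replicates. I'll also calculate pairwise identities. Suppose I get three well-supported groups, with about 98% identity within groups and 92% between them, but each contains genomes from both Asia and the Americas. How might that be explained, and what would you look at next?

My first question is whether the distance model could manufacture these groups. The capsid and polymerase genes may evolve at different rates, and HKY85 without rate variation undercounts repeated changes at fast sites. But at 8% observed difference, a simple correction gives roughly 8.5%, and fairly strong rate variation might raise that to 10%, while the 2% distances barely move. To erase the groups, the error would have to close a fourfold gap, and the correction actually widens it. The gap also appears in the raw identities. A faster gene would supply more of the signal, but it would support the same groups if both genes share a history.

That makes me wonder about recombination, which could give the genes different histories. A few mosaics would appear as boxes in the network or as intermediate genomes. Extensive exchange would tend to blur the groups, so three tight, well-supported clusters argue against it dominating.

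Then I think about the host. Aedes aegypti has been carried between continents for centuries, and its eggs survive drying during transport. A persistent virus, probably passed largely from parent to offspring, would travel with it, so I have little reason to expect one lineage per continent.

I would read this as three real lineages that diverged before their present distribution arose and were then spread by mosquito movement, probably through repeated introductions. The network alone won't give dates or directions. Next I'd check collection place, year and whether each sequence came from wild mosquitoes, a colony or a cell line, since laboratory location can differ from origin. I'd then compare capsid and polymerase trees, run a recombination test and look for regional subclusters within each lineage. Near-identical field genomes on different continents would suggest recent movement, while distinct regional subclusters would suggest older introductions followed by local spread.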